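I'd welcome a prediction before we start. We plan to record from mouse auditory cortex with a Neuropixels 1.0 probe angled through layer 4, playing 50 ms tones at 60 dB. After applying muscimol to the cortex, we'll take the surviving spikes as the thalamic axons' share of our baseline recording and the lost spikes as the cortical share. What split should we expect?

I wouldn't put a number on it, because you are calculating a contribution from what one blocker takes away. If the blocker also reduces a neighbouring contributor, both losses land in the target's column. Kidney physiologists face this with isradipine, which abolishes visible calcium waves but possibly exaggerates the role of L-type channels, since it blocks T-type channels as well.

Your neighbouring contributor is the thalamic axons, so I suspect the split will look too cortical. In mouse visual cortex, muscimol can take away roughly four-fifths of their firing, perhaps because the thalamus loses cortical feedback. Accounts from other labs are mixed, and you'll need to check whether auditory cortex behaves this way.

Identify the axons individually, without expecting their rates to hold. Keep small, multi-peaked clusters, and average their raw signals across channels. Look for a brief spike followed by a second peak of over 1 ms on more than 10 channels, plus some continued firing where local neurons are almost mute. Tetrodotoxin in the auditory thalamus should then stop those units. Calculate your split from the identified units' pre-muscimol rates.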